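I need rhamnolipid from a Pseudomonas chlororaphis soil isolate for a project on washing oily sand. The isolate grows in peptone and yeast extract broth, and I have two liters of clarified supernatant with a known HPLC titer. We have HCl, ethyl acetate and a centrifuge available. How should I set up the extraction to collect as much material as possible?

Most people would acidify hard and confirm that the water is depleted. However, too much acid, or too little, encourages an interphase that can apparently hold much of the missing product.

Extract triplicate portions at pH 2, 3, 4 and 5. For each, multiply the organic HPLC concentration by the measured organic volume and divide by the starting mass. Scale up whichever gives the best recovery and cleanest boundary.

About pH 3 suits minimal medium but is unproven for your peptide-rich broth. If every condition leaves a thick layer, try regrowing in minimal medium.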